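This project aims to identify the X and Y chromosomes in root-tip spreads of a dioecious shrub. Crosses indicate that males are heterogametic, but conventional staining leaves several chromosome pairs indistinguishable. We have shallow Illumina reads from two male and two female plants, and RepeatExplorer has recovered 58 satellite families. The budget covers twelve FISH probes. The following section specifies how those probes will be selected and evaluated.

We will normalize abundances to library size and calculate the male/female ratio, R = (A_male + X + Y)/(A_female + 2X), where A, X and Y are autosomal and sex-chromosome amounts.

At least six probes will be chosen regardless of R. Autosomal copies hide enrichment: with A = 40X, a fourfold Y enrichment gives only 1.07. Equal amounts can also occupy different arms. These places will go first to families on relatives' sex chromosomes, then to those sharing a supercluster with ribosomal DNA, then to clearly tandem families of both top and moderate abundance (roughly 0.1–0.25% of the genome).

Up to six probes will target families with R ≥ 2, no female reads or R < 0.75, starting with the most abundant in each direction. Strongly male-biased families below 0.02% remain eligible because they may be Y-exclusive.

Even the highest ratio may reflect an autosomal polymorphism, so we will hybridize several plants per sex, including those sequenced, scoring arm, position, site number and intensity. The allocation rests on limited evidence from animals, and only consistent chromosomal differences will count as diagnostic.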